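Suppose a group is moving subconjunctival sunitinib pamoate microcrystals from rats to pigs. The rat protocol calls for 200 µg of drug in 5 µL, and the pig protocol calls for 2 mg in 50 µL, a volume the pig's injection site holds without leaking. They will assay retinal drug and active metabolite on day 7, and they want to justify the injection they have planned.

Start from how a retinal measurement arises. Crystals dissolve slowly at the injection site, some drug reaches the retina, and the assay captures what is there a week later. That level depends on the mass given, the eye receiving it, and the volume carrying it.

For drug mass D and drug concentration C, the volume is V = D/C. Volume can therefore grow in two ways.

First, C can fall while D stays fixed. This is the costly case. In albino rats and rabbits, diluting from 5 µL into a very large bleb lowers one-week retinal levels roughly 5- to 20-fold.

Second, D can rise while C stays fixed. Pigs call for this, since the rat dose gives lower retinal levels in their larger eyes.

Here, the rat concentration is 200 µg/5 µL = 40 µg/µL, and the pig concentration is 2,000 µg/50 µL = 40 µg/µL. Nothing has been diluted, and the site retains the injection. Cutting to 5 µL would simply remove nine-tenths of the dose. The group should give 2 mg in 50 µL as planned.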